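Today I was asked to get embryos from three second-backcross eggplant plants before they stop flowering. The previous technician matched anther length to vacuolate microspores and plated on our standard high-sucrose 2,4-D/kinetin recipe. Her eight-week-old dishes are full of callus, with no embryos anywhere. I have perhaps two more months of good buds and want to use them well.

Since the stage was right, I will change the induction medium before spending more buds. These genotypes may only ever callus on ours. I will try 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, keeping our eight-day dark treatment at 35 °C. Similar backcross material can give direct embryos within a month on this, though the evidence is narrow. Three dishes of 15 anthers per plant, beside old-medium controls, should tell me in time. Only embryo counts will justify a larger batch.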